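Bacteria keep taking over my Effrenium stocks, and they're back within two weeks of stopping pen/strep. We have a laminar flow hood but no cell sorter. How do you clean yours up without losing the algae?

I'd wash the cells, give them a short course of broader antibiotics, and then restart from single cells. Pen/strep is probably leaving survivors in mucilage and debris, and isolation is what stops them coming back. Keep an untreated stock going throughout.

1. Start with 10 to 20 mL of exponentially growing culture. Collect swimming cells from the upper part a few hours after lights-on, which leaves the dirtiest material behind.

2. Spin at about 800 g for five minutes and resuspend in sterile medium, repeating three or four times. Rinsing over a 3 µm polycarbonate filter also works, provided it stays wet.

3. Transfer to fresh vessels containing ampicillin at 100 µg/mL and kanamycin and streptomycin at 50 µg/mL each. Run half and double strength alongside, since tolerance varies. Treat for seven to ten days under normal lighting, renewing the medium and drugs every three or four days.

4. Wash cells from the strongest treatment that still looks healthy and dilute into two 96-well plates without antibiotics, one at about 0.5 cells per well and one at five as insurance. Seal against evaporation, keep the light modest, and allow three to six weeks.

5. Test growing wells in marine broth and on marine agar for two to three weeks. Also examine them with DAPI or SYBR Green, because many bacteria won't grow on those media. Call a line clean only after three antibiotic-free transfers.

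If single cells won't grow in liquid, streak onto your medium set with 0.8 to 1% agar and pick isolated brown colonies. If bacteria persist, plate them and use antibiotic discs to choose a drug that works.

Should the algae decline only once they're clean, try fresh vitamins, especially B12, which the bacteria may have supplied. Keep several clean clones, and leave organic supplements out of routine stocks. For ordinary maintenance, washing and transferring every two weeks may be all you need.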